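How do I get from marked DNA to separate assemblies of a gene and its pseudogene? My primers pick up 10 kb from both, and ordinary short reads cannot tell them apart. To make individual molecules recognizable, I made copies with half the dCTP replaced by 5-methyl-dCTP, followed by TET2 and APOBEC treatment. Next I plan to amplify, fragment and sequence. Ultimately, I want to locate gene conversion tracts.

Your assemblies depend on getting full-length product, so change the amplification first: use 5-methyl-dCTP there as well. With a regular nucleotide mix, enzymatically deaminated molecules this long may give a faint band or none. Adding the methylated nucleotide can make them amplify efficiently. Nobody knows why, but it pairs with G, so your marks survive. Don't count on cooler extension as a substitute.

Try 100 µM each of dCTP and 5-methyl-dCTP, plus 200 µM each of dATP, dGTP and dTTP. Your long-range enzyme must tolerate template uracil and incorporate the analogue. Extend at 65–68 °C for 10–15 minutes. Support for this is thin and the best ratio is unsettled, so set up a regular mix too. Check both on a gel between cycles 15 and 30, and use the earliest adequate product.

Then sequence to at least 100-fold per template, restore the original bases from an unconverted aliquot, and combine at least ten templates per haplotype. Screen for molecules that switch haplotypes, because PCR chimeras can mimic your tracts. Real tracts should recur across independent mutation patterns.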